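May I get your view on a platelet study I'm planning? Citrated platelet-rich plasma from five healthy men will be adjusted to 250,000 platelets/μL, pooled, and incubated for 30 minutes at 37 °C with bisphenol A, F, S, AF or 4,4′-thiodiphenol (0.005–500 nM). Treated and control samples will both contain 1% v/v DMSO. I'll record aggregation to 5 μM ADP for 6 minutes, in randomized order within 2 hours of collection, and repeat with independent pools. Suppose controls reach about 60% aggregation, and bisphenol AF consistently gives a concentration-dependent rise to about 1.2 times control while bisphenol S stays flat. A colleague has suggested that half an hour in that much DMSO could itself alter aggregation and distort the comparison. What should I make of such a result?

Aggregometry measures the increase in light transmission as platelets clump, and your design compares each treated sample with a control from the same pool. Anything present equally in both becomes part of the baseline. DMSO at 1% can dampen platelet responses somewhat, so your colleague may be right that the absolute values will differ from those in untreated plasma. However, every cuvette receives the same amount for the same 30 minutes.

To distort the comparison, the solvent would have to vary with dose, leave the platelets too unresponsive to measure, or interact specifically with one compound. The first is excluded by your design. Controls at 60% show that the platelets respond well and have room to move in either direction. A specific interaction has nothing here to suggest it, and would still require bisphenol AF to be active. A constant amount of DMSO cannot by itself generate a rise that follows the AF concentration, and the flat bisphenol S series, in the same solvent, supports that. Randomized order also keeps platelet ageing from tracking dose.

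I would therefore take the result at face value. Bisphenol AF enhances ADP-induced aggregation under these conditions, from about 60% to about 72%, while bisphenol S has no detectable effect over the range tested. That is a modest but credible potentiation when it recurs across independent pools, and you do not need to change the vehicle.

Analyse the concentration trend with the pool as the unit of replication, comparing each dose with its own pool's vehicle control. Report the absolute aggregation and the ratio to control with confidence intervals, including those for bisphenol S so that readers can see how large an effect you have excluded. The finding can then be stated as a concentration-dependent enhancement of the response to 5 μM ADP in platelet-rich plasma from healthy men.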